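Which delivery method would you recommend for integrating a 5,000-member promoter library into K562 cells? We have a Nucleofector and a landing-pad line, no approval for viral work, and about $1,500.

Nucleofect the library with a recombinase plasmid into your landing-pad line. Each cell gets one promoter at the same locus, assuming a single pad, so position effects won't confound your comparisons. It should fit your budget if the library is already made.

1. Confirm that the donor's attachment site matches the pad and its recombinase, commonly Bxb1. Ideally, the selection marker is expressed only after integration, independently of the test promoter, so that you keep weak promoters.
2. Prepare endotoxin-free DNA at 1 µg/µl or more, and sequence the pool to check that it is even.
3. Pilot with log-phase cells, using SF solution and FF-120 on a 4D, or Kit V and T-016 on a 2b. Start with 1 to 2 million cells and about 5 µg DNA per 100 µl cuvette, comparing donor to recombinase ratios of 3:1 and 10:1. Include a no-recombinase control, and try 5 million cells with more DNA, since that could save you several cuvettes.
4. Measure integration by flow after seven to ten days, once free plasmid has faded. A few percent is workable.
5. Scale to at least 100 integrants per promoter, or 500,000 per replicate. At 5% integration and 50% survival, that means 20 million starting cells. Do two independent replicates.
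6. Begin selection after three to five days, keep at least 2.5 million cells at each passage, and wait about two weeks after transfection before measuring expression.

Allow roughly $600 to $900 for nucleofection supplies and $250 for DNA preparation and drug, leaving the rest for shared sequencing. Move cells into warm medium promptly after pulsing, because sitting in the solution costs viability.

If integration stays below 1%, try delivering the recombinase a day before the donor, or split the library into smaller pools. PiggyBac is the fallback for higher yield, at the cost of random positions and variable copy number. If integration isn't essential, a transient barcoded assay is cheapest.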